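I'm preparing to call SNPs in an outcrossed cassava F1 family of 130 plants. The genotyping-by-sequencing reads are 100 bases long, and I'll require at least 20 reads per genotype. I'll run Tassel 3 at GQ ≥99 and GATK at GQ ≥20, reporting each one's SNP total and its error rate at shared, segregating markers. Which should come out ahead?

Missing heterozygotes through shallow coverage is the familiar fear, but your depth requirement largely removes it.

Notice instead that your totals reward every claimed discovery, while your error rates ignore places with nothing to discover. Those places are so numerous that even seldom misreading one yields plenty of claims. Single-nucleus genotyping from transcripts has this trouble: accepting every well-supported molecule can put mutations in cell lineages that should lack them, perhaps through chimeras or misread barcodes.

Your depth requirement may reduce false heterozygotes, but any that remain can turn monomorphic sites into rare-allele SNPs. Expect similar error rates and probably a longer list from Tassel, which you could mistake for greater sensitivity.

Even at GQ ≥99, Tassel 3 can return around thirty times as many spurious SNPs, though that ratio rests on little evidence. Measure yours using all sites called in at least 80% of plants. Treat observed heterozygosity below 0.2 as AA×AA, where any minor-allele call is wrong, and above 0.8 as AA×aa. Between these, minor allele frequency up to 0.37 indicates AA×Aa, and higher indicates Aa×Aa. Count Mendelian violations within each class, repeat over a range of GQ cutoffs, and report monomorphic and mappable errors separately at matched mappable yield.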